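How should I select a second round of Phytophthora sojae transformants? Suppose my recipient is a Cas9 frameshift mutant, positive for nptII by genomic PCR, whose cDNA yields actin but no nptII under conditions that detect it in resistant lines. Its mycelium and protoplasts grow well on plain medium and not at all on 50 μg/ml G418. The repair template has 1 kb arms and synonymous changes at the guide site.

Best answer: Most people would worry about lingering Cas9 cutting the restored gene, but your recoded guide site deals with that.

The choice of drug turns on the resident marker, since genes believed to be off often work a little. In plant cells, an inducible auxin gene can leak enough to promote callus with no inducer added. In P. sojae, a trickle of nptII expression lets untransformed cells form colonies that pass for transformants.

That requires enough expression to protect the cells, however, and your recipient has no detectable transcript and no resistance, even as protoplasts. The genomic band shows only that the DNA remains, and a silent copy needn't stop a new one from working.

So use ordinary G418 selection. Co-transform the template with fresh nptII plasmid, select at 50 μg/ml with your usual controls, and purify and genotype the colonies.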